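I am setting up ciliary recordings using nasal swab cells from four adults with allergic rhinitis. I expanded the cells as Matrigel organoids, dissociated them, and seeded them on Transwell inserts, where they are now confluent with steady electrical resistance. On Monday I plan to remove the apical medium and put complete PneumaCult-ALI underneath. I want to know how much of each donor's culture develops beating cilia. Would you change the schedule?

Keep Monday's schedule. Nasal cells can show poor ciliation when they are differentiated as solid organoids inside Matrigel, where the cilia would face inward and probably have nowhere to extend. That is the setting for a four-day spell in growth-factor-free medium to open a lumen. Your cells now form monolayers on inserts, so their apical surface is already exposed.

Airlift as planned, using PneumaCult-ALI with its supplements, heparin and hydrocortisone in the lower chamber. Feed every other day and gently rinse off mucus as it accumulates. Allow the usual three to four weeks or so for ciliation.

Record every donor at the same culture age and temperature. Choose field positions in advance, measure the beating area in each, and check differentiation by staining for acetylated tubulin.

If you later differentiate intact nasal organoids, try them with and without the lumen-opening step, because laboratories have had mixed success with it. Analyze those separately from your inserts, as three-dimensional cultures retain more basal cells.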